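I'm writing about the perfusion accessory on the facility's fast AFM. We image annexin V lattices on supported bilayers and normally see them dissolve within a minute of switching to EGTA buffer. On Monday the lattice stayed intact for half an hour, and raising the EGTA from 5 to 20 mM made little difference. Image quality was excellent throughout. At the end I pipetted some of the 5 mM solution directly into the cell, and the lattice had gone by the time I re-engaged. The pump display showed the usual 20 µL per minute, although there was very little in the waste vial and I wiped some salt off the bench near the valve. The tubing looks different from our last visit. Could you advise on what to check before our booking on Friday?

The EGTA was almost certainly not reaching the cell, most likely because of a leak at or near the valve. The salt and nearly empty waste vial point there, and your pipetting test shows that the solution works. The display only reports the commanded rate, and half an hour should have produced about 600 µL.

Ask the facility what changed with the tubing. Check first for a loose fitting or a ferrule that does not match the new outer diameter, and reseat or replace it. Then check the valve position and port connections, and look for kinks or salt plugs that could force a leak. Finally, confirm that the pump actually moves the plunger or grips the tubing.

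Before Friday, disconnect the line at the cell and pump water into a weighed tube for ten minutes at 20 µL per minute. You should collect about 200 mg. If it falls short, repeat upstream of the valve, with dry tissue under each joint. Then reconnect and check the waste output. Please tell staff about the salt, in case liquid reached the scanner.

On Friday, prime out all bubbles and time the exchange with dye beforehand, since wider or longer tubing adds delay. If the fault persists, pipetting 5 mM EGTA is a workable fallback, with less precise timing.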